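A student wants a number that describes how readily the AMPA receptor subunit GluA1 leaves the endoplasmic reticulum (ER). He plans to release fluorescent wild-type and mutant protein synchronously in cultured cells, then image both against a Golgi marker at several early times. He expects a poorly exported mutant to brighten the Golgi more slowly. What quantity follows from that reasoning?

Golgi content equals what has entered minus what has left. Assuming little leaves at first, its early rise tracks ER exit. Dividing mean intensity inside the Golgi by that outside adjusts for expression.

This reasoning fails when cargo never visibly builds up, as with GluN1/GluN2A in HEK293 cells, although labs' results differ there and any wild-type curve deserves a check. GluA1 does collect visibly in the Golgi after release, so the reasoning holds. He should plot the inside-to-outside ratio over time and compare the mutant's rise with wild type's.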